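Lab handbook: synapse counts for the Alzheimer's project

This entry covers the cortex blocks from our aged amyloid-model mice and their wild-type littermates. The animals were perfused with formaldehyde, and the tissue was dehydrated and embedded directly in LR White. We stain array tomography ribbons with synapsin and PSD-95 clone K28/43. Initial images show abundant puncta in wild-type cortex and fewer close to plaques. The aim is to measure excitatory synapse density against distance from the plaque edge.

Keep K28/43 for this project. Sibling clones need screening when tissue history or processing changes, since this antibody can lose nearly all specific signal in embedded human autopsy cortex and stains nonspecifically after osmium. These blocks are perfusion-fixed mouse tissue without osmium, where it works well, so follow the routine procedure.

1. Cut serial 70 nm sections, because real puncta usually appear in at least two consecutive sections.
2. Stain both genotypes together at the established dilution, so that batch differences do not resemble genotype effects.
3. Image with fixed settings and mask lipofuscin, because its autofluorescence in aged brain can be counted by mistake.
4. Count PSD-95 puncta that lie beside synapsin, since requiring a presynaptic partner removes most stray labeling.
5. Divide counts by neuropil volume in each distance band, leaving out plaque cores and cell bodies, which would otherwise dilute the density.
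6. Summarize by mouse, because animals are the independent units. As with any density drop, confirm it with a second clone before reporting synapse loss.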